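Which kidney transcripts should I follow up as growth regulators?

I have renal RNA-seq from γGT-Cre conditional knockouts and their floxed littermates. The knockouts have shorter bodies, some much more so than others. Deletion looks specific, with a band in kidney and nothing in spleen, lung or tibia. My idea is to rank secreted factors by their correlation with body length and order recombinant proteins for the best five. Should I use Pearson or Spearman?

First check that the shortness comes from the kidney. γGT-Cre can delete in spine even when tibia is negative, so either correlation might simply track vertebral defects. Run deletion PCR on spine from several knockouts, X-ray both genotypes for wedging and fusion, and look for curly tails in newborns. The evidence for this is limited to one gene, so test your own cross. If the spine is affected, rank against the length of the unrecombined tibia instead, adjusting for genotype and sex, and seek supporting mineral or hormone changes before buying proteins.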